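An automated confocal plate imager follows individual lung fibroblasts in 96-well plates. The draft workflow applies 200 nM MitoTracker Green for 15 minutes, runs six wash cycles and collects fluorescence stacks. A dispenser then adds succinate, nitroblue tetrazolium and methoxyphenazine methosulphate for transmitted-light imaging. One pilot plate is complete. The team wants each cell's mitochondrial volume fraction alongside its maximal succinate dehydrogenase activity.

Work backwards from the camera. Transmitted intensity gives optical density, OD = log₁₀(I₀/I). Its rise per minute, minus the rise without succinate, gives formazan production when divided by 26,478 M⁻¹ cm⁻¹ and the verified path length in centimetres.

That formazan receives electrons from the carrier, which receives them from succinate dehydrogenase. The carrier therefore bypasses the downstream chain but cannot make up for reduced activity at the source. MitoTracker Green can cause such a reduction even after extensive washing. Since every well was stained alike, wells can agree beautifully while all reading low.

It follows that the label must change. Transduce fresh wells with matrix-targeted GFP, which has no detectable effect on this activity. Segment evenly labelled cells, divide mitochondrial volume by cell volume, and then dispense the reagents. Keep the pilot volumes separate, since GFP can yield larger fractions than dye.

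The evidence is limited to airway smooth muscle and supplies no general correction factor. Compare 20–30 fibroblasts each from unlabelled, stained and GFP-imaged sister wells to size the pilot's bias and validate the replacement.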